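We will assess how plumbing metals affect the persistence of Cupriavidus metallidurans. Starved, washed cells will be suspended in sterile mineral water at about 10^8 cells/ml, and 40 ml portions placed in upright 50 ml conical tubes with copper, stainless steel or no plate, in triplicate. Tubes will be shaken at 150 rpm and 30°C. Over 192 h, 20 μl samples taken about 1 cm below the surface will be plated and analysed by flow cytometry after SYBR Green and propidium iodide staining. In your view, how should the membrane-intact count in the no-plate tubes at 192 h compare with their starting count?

The samples come from just below the surface of a tall, fairly full tube, so any cells that sink over the eight days would be scored as lost. For that to matter, settling would have to outpace mixing. A bacterium of this size sinks at roughly a few millimetres a day in still water, which could deplete the top centimetre of an undisturbed tube. These tubes, however, are shaken continuously at 150 rpm. Even modest circulation moves the liquid orders of magnitude faster than that, so single cells and small clumps will stay suspended and the sample should be representative.

Cells could also vanish from the count by disintegrating, but there is little to cause that in the no-plate tubes. C. metallidurans is well adapted to nutrient-poor water, mineral water supplies some ions, and there is no added metal or predator. Eight days at 30°C is a short starvation for this organism. Any cells that did lyse would in any case be a real loss of intact cells, which an absolute count per millilitre would record correctly.

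Appreciable growth is also unlikely. The cells are already starved, and trace organic carbon in the water can support very little new biomass compared with 10^8 cells/ml.

The membrane-intact count at 192 h should therefore be about the same as at the start, near 10^8 cells/ml, making these tubes a sound baseline for the copper and steel comparisons.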